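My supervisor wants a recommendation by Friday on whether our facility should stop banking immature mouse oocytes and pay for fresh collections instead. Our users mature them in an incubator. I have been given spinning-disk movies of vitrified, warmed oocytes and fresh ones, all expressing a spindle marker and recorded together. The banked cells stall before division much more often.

Most people would start by pricing the loss seen in the movies. But vitrification may leave oocytes more vulnerable to imaging, so recording both kinds together could produce a gap our users never encounter.

I will split banked and fresh oocytes into filmed and incubator-only dishes, matching marker, medium and timing. I will count polar bodies in all four together, check segregation by spreads, and calculate fresh minus banked for each condition. Only the unfilmed gap, with its confidence interval, belongs in my costing. Until I have it, I cannot recommend closing the bank.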